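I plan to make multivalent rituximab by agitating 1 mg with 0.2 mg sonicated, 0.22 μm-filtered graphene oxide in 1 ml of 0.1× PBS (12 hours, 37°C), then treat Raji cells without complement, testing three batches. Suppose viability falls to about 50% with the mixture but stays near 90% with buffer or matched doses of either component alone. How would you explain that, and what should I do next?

The useful clue is that neither component does much alone. Free rituximab kills Raji cells poorly without complement or effector cells, but extensive CD20 crosslinking can trigger death directly. A graphene oxide sheet carrying many antibodies could provide that crosslinking.

Random adsorption will probably bury some binding sites. To defeat the approach, though, it would have to block nearly all of them. At five parts antibody to one part graphene oxide by mass, each sheet should carry many molecules, and even a minority of exposed arms would give strong avidity. Wholesale obstruction also fits poorly with the activity you describe.

Another possibility is that protein coating changes the sheets' dispersion and makes them nonspecifically toxic. That would have to account for a 40-point viability drop, whereas protein coating usually softens graphene oxide's membrane damage. It is unlikely, and easily checked.

The best explanation is therefore that multivalent rituximab clusters CD20 and causes complement-independent death, possibly helped by holding the sheets against the membrane. Next, compare it with graphene oxide coated with irrelevant human IgG1, and test CD20-negative or knockout cells; both should stay near baseline. Pellet and wash the complexes, measure antibody loading, and confirm that activity follows the pellet. Then run a dose response alongside rituximab crosslinked with anti-human Fc, keeping serum heat-inactivated. Confirm death by absolute live-cell counts and annexin V with a viability dye, and use a caspase inhibitor before calling it apoptosis.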